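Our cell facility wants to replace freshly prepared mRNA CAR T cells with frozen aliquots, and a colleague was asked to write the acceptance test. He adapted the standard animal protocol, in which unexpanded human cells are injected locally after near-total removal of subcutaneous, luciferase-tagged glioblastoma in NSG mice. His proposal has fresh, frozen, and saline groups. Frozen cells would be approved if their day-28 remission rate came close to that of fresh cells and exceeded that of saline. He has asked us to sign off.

This test could approve a frozen product that has lost all CAR activity. Unexpanded human T cells can clear some 80–100% of these small remnants without any CAR. Both cell groups could therefore reach the ceiling and easily beat saline, provided the thawed cells retain that background activity. Their agreement would say little about whether the receptor still works.

The decision should rest on tumor burden in days 2–8. Transient CAR killing is concentrated there, whereas CAR-independent regression generally starts near the end of that period. We recommend these revisions.

1. Add mock and irrelevant-CAR cells from the same donor, handled to match the fresh and frozen products.
2. Consider about five days of expansion, if the facility would adopt it in production. Expect control remission nearer one half and less graft-versus-host disease. The early endpoint is still needed.
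3. Pilot each donor to establish the duration of CAR expression, the start of mock regression, and the standard deviation σ of the change in log bioluminescence. The expected rates rest on sparse data from one model, and the window needs confirming for anything other than two doses of expanded cells. Write the final window into the protocol.
4. Aim for about 90% resection, and admit only mice that meet a postoperative imaging cutoff.
5. Acquire that baseline and further images on days 2, 4, 6, and 8. Calculate each animal's change in log signal.
6. Allow about 16(σ/Δ)² + 1 mice per group to detect a difference Δ. Set Δ to the largest tolerable loss of activity, which will be smaller than the full CAR effect.
7. Require both products to separate early from their mock and irrelevant-CAR controls. Then approve freezing only if the confidence interval for frozen versus fresh excludes a loss as large as Δ.

Day-28 remission can remain in the report as a secondary outcome.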